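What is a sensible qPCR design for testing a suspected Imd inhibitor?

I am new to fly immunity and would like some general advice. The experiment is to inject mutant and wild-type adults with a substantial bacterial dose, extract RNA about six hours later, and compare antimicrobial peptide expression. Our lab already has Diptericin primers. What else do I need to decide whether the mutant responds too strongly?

**Best answer:** You need a transcript that can report an excess. After a heavy *Providencia rettgeri* or *Listeria* injection, Diptericins can look entirely normal at six hours despite a missing inhibitor. Make *Attacin D* your main target for those infections, since it depends only on Imd and still has room to rise.

For other stimuli, first find a target whose induction is lost in *Relish* flies but retained in *spätzle* flies. Dependence shifts with the challenge, even for *Attacin D*, and added Toll input can hide an inhibitor that represses Relish-only transcription.

Include unchallenged flies of both genotypes. Subtract the reference gene's Ct from the target's, then subtract the corresponding difference for infected wild type. That gives ΔΔCt, and relative expression is 2^(−ΔΔCt).

Experience varies between labs, so test your target in a *pirk* mutant. If it fails to exceed wild type, switch targets or weaken the challenge. Finally, confirm any phenotype by rescue or over a deficiency, whether or not Diptericin agrees.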